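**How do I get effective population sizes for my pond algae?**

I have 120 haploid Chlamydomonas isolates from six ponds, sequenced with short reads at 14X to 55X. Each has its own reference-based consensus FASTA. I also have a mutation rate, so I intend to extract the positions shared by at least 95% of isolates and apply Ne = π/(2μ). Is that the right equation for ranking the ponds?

The equation suits haploids at neutral equilibrium, but any shortfall in π passes straight into Ne. Reads that differ from the reference map less well, making thinly sequenced isolates look too alike. Your 95% rule may hide that pattern by removing the variable positions themselves, which lowers Ne everywhere.

Drop the rule and choose isolates by depth:

1. Mask unreliable calls in each isolate separately.
2. Plot depth against distance to the reference, and against mean distance to a fixed panel about equally related to all ponds.
3. Keep isolates above the depth where distance levels off.
4. At putatively neutral positions, divide each pair's differences by the sites both have called, invariant ones included. Average within ponds for π, then convert to Ne.

If a pond has fewer than two qualifying isolates, give only its ratio to similar-depth isolates from one well-sampled pond, using the same regions. Before ranking, replot to confirm that any remaining depth effect is small beside the pond differences. Trust ratios more than absolute sizes, since even deep genomes can miss variation.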